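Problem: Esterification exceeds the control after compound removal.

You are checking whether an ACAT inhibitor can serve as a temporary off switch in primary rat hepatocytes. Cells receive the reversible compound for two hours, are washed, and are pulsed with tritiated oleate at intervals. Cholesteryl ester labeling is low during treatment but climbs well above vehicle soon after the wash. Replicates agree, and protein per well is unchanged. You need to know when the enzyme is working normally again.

Likely cause: Labeling in living cells depends on both active enzyme and the cholesterol within its reach. Cholesterol collects near ACAT within minutes of inhibition and is esterified in a burst after washing, so partly recovered enzyme can look fully active. Because the buildup is local, whole-cell cholesterol may not change. Dividing by total cholesterol, protein or triglyceride labeling will not correct it.

Remedy: Solubilize the enzyme and give every sample the same excess of cholesterol.

1. Plate triplicate wells in six-well plates for each condition and time. Wash inhibitor and vehicle wells identically. Harvest before washing and at 15, 30, 60, 90 and 120 minutes.
2. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Save some for a protein assay.
3. Add 10 µL lysate to 100 µL mixed micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Vortex and hold on ice for five minutes. This is the step that removes the bias.
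4. Add about 10 nmol radiolabeled oleoyl-CoA complexed with albumin. Shake at 37°C for exactly ten minutes.
5. Stop and extract with chloroform:methanol (2:1), adding 50 µg cholesteryl oleate carrier.
6. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the cholesteryl ester band.
7. Calculate activity as (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), and report it as a percentage of time-matched vehicle.

Checks: Establish linearity with time and protein in your hepatocytes. Confirm that cells harvested without washout show dose-dependent inhibition. Inhibition by K-604 survives this preparation, but dilution could weaken the effect of another compound. Activity should climb toward vehicle. If it still overshoots, examine cholesterol saturation and enzyme abundance. If it stays low, extend the series, since tightly binding, hydrophobic inhibitors can resist many hours of washing.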